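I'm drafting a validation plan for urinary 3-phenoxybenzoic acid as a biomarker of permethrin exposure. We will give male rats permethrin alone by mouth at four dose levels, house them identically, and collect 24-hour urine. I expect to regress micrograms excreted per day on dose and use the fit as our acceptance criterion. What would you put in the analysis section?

Going straight to daily amount is conventional, but it assumes a benefit you may not get. In uniformly housed female rats receiving pesticide mixtures, conversion lifts R² only a little for most polar metabolites and reportedly lowers it for other analytes. You have males and a single compound, so write a direct comparison into the plan.

Fit concentration first, and assess rank correlation and separation of successive doses alongside R², which leans heavily on your top group. Then repeat with amount, expressing it and volume per kilogram if the males vary in size.

Next, see whether urine output depends on dose. If so, report both markers, because multiplying changes the signal. If not, subtract each group's mean from log concentration and from log volume, and regress the concentration values on the volume values. An upper confidence limit below −0.5 indicates that amount is less scattered on the log scale. Limits on either side of −0.5 make it a sensitivity analysis.

Specify ng/mL as the primary marker, with amount replacing it only on clear evidence from these checks.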